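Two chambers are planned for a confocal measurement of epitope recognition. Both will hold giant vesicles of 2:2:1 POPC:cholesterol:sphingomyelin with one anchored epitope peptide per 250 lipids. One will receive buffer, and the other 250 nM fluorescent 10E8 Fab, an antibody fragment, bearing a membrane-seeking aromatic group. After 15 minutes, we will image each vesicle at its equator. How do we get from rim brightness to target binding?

Crediting the whole rim to the epitope would overstate recognition, because this conjugate binds giant vesicles of this composition even without peptide.

Divide rim intensity by background intensity to get R. Roughly, R = 1 + L + E, where L comes from binding to lipid alone and E depends on the epitope. Buffer reveals neither term, and R − 1 represents recognition only when L is near zero.

So first image peptide-free vesicles, where E is zero, with conjugated and unmodified Fab at your dose. If both give about 1, proceed. If the conjugate binds, titrate the polymer-bearing lipid DSPE-PEG2000 over 1–5 mol% and keep the lowest level that reaches background. About 3 mol% does so in this mixture while epitope binding stays detectable. Then compare coated vesicles with epitope, a nonbinding alanine mutant or no peptide. Only the first should give signal.

Before calling L an artifact, image antigen-negative cells with both proteins at 250 nM, unwashed. Stronger conjugate staining means the coating hides real off-target binding.

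A labmate asks, "Can we count on that coating, and what if the blank vesicles still glow?"

It works for these conjugates on giant vesicles of this mixture, but isn't established for other proteins or formats. If 5 mol% leaves a rim, don't report that signal as specific. Move to 2:1 POPC:sphingomyelin, where the conjugate is selective without coating, and report recognition for that composition.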